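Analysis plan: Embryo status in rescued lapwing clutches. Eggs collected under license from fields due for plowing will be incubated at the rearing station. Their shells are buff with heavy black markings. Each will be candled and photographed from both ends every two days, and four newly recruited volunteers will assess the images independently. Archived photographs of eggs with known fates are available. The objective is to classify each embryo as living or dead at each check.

The primary criterion will be the air-cell boundary in the blunt-end image. Volunteers will record a sharp, smooth boundary as alive, a blurred boundary or indistinct cavity as not alive, and a poor image as unreadable. Decomposition degrades this boundary visibly, whereas markings can conceal vessels and blood rings. Requiring vessels would therefore overstate mortality.

Archived eggs will supply age-matched references, and those that hatched will fix the age before which blurring is inconclusive. Ambiguous cases will be resolved toward life if the pointed-end shadow is uniformly dark and distinctly edged. Eggs lacking both a sharp boundary and any earlier growing shadow will be classed as apparently infertile.

Because the criterion derives from one other species and is unvalidated alone, a blind pilot will use separate archived images. We will report each volunteer's proportion correct among living and among dead embryos, with kappa for agreement. Logistic regression against true status will compare features, accounting for scorer and egg. Disposal will require repeat candling by experienced staff.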